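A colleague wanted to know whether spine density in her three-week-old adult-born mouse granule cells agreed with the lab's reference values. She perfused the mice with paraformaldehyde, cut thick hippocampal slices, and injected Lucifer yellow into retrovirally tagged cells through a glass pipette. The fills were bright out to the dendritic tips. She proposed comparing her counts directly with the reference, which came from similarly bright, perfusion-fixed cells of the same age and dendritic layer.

Counts like these arise when dye spreads through a dendrite whose shape has already been fixed. Young granule cells can show substantially fewer spines when they are patched and filled alive in acute slices, possibly because new spines retract. Her mice, however, were perfused with fixative before any blade or pipette touched the brain, so the spines could not respond to either. Her direct comparison is appropriate, with no scaling for preparation. She should apply the reference counting rules, divide counts by dendritic length, and compare the means per animal.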